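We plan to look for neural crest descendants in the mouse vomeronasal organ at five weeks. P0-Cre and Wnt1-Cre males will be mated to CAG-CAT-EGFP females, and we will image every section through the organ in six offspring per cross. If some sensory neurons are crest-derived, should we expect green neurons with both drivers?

**Best answer.** Overlooking a small patch is the usual fear, but imaging every section deals with that.

Your two experiments are less separate than they look, because they contain the same recording device, and whatever bias it has will reach both. In mutant libraries, a useless mutation can similarly appear in every winner because they share an ancestor that became common, possibly through a bottleneck.

Your crosses both inherit the reporter. If it fails in neurons, you would see none labelled twice over and wrongly reject a crest contribution.

So you might get no green neurons even if your hypothesis is right. In postnatal main olfactory epithelium, CAG-CAT-EGFP can mark surrounding cells yet skip receptor neurons under either driver, while P0-Cre with ROSA26-lacZ marks some. Other labs' findings are mixed, and your organ needs its own check. Add ROSA26-lacZ crosses and stain both reporters by antibody. Believe a negative only after showing that the reporter recombines at your drivers' embryonic stage, and that a germline Cre labels nearly all vomeronasal neurons at five weeks.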